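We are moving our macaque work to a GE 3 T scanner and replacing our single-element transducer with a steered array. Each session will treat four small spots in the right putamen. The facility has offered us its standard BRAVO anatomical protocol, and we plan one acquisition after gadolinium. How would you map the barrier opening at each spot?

Ask for T1 CUBE, GE's counterpart to T1-SPACE, a 3D variable-flip-angle turbo spin echo. Begin around TR 700 ms with the TE closest to 6.4 ms, then register and outline each focus. BRAVO, like MPRAGE, can bury subtle enhancement in tissue contrast. Plain spoiled gradient echo reduces that contrast yet leaves bright vessels resembling your spots. CUBE additionally darkens moving blood, helping isolate true leakage. Success varies between sites, so pilot it against gradient echo, confirming dark large vessels and no comparable foci in the left putamen.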